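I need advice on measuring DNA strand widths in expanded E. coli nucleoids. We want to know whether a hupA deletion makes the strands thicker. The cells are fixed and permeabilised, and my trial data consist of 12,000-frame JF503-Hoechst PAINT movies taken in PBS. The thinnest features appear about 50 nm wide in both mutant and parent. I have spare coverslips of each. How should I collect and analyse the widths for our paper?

Each point in these images comes from a probe that binds DNA briefly, and its positional error falls roughly as the square root of the photon count rises. That error broadens every strand, so your narrowest widths may be mostly blur.

Reimage the spare coverslips in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, setting the pH to 8.0 last. Although PBS supports the binding, this recipe gives more photons and should trim JF503-Hoechst's localisation error by around a third. Binding times remain similar, so concern about thiol-induced blinking should not deter you.

First record one field in each buffer at unchanged settings, with three washes between them. Verify photons per frame and nearest-neighbour precision on unmerged data, along with event duration and a steady localisation rate.

Then image both strains in the new buffer, merge consecutive localisations and fit profiles across strands. For roughly Gaussian profiles, estimate the underlying width as √(FWHM² − (2.355σ)²), where σ is the precision of the plotted points. Report widths close to 2.355σ as unresolved.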